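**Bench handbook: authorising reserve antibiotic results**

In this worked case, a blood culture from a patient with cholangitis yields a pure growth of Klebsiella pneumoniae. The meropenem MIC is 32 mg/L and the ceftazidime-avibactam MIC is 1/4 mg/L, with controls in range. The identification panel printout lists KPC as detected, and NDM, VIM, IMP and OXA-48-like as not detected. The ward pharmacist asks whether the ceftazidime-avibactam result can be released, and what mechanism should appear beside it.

The usual practice is to report the drug as susceptible and attribute resistance to a serine enzyme, which is flawed when the MIC is the only evidence against a metallo-β-lactamase. In any species, a variable share of carriers test susceptible, even by microdilution. Some have a broken gene, while others have a working enzyme that appears to get too little zinc from the medium, so activity is checked before zinc is blamed. Here the panel has already looked for NDM, VIM and IMP and found none. The usual reading stands.

1. Match the printout to the specimen number, as for any authorisation, because both results must describe the same culture.
2. Enter KPC as the mechanism. It hydrolyses meropenem and is inhibited by avibactam, so it explains both MICs.
3. Release ceftazidime-avibactam as susceptible, because 1/4 mg/L is within the limit of 8/4 mg/L and the controls passed.
4. Order no EDTA or zinc work, because genotype and phenotype agree.
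5. Notify the pharmacist and infection control, since treatment and precautions depend on the result.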